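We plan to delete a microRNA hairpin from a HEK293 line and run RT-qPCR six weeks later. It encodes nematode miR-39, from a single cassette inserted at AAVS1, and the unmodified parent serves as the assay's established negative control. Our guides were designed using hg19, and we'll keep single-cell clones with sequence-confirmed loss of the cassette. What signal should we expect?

Most people would first worry about unedited cells in the culture, but your sequenced single-cell clones deal with that. The plan also resembles a riskier one, in which a short RNA is assigned to one locus on an incomplete assembly and an unlisted source could outlast the deletion. Human miR-1275 and miR-4466, for example, match transcribed ribosomal repeats that hg19 mostly omits. Evidence on whether those repeats supply mature RNA is mixed between labs, so check the RNA if you ever delete either gene.

For that to affect you, the host genome would have to make the same RNA. Yours arrived on a cassette, and the parent, with all its ribosomal repeats, is negative. Removing the cassette removes the only source. Run the RT-qPCR as planned, and expect the signal to fall to that of the unmodified parent.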